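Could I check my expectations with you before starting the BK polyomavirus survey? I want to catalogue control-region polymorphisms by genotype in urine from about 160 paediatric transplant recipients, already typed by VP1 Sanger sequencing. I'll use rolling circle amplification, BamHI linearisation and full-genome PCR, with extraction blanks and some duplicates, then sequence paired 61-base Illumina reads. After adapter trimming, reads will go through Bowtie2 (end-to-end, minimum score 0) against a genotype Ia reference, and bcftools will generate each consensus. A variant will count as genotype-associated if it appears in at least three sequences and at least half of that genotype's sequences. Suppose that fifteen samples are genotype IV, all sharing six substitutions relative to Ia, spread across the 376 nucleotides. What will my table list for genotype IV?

Let me follow a genotype IV control region through the procedure. It leaves the urine on a circular genome, is copied by rolling circle amplification, opened by BamHI and copied again by PCR. Polymerase errors could touch it, but scattered errors won't overturn a consensus or erase six substitutions in fifteen samples. It reaches the sequencer with its differences intact.

Now it is a 61-base read carrying one substitution, and it meets the Ia reference. In Bowtie2's end-to-end mode, a perfect match scores zero and every mismatch subtracts points. With a minimum score of zero, my read is rejected for its single genuine difference. It cannot shed that base by soft clipping, and a perfectly matching mate doesn't exempt it from the threshold.

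Could enough of its neighbours get through? Six substitutions in 376 nucleotides fall roughly one every 60 bases, so most reads will carry at least one. Those fitting within the longer gaps can align, but they contain only Ia sequence. Every read showing a genotype IV allele is lost, however deeply I sequence.

At those positions bcftools sees no alternative allele. Unless I mask uncovered sites, its consensus simply retains the reference base, so my molecule emerges looking like Ia. With masking it emerges with Ns. Duplicates would agree and blanks would be clean, so neither would warn me.

The table will therefore list no genotype-associated variants for IV, with all six real substitutions missed. Before starting, I would restore a mismatch-tolerant threshold, such as the default L,-0.6,-0.6, mask low-coverage positions, and use genotype-matched references or de novo assembly, which also helps with control-region rearrangements. I would then check that simulated genotype IV reads return all six substitutions and that the VP1 consensuses match the Sanger types.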